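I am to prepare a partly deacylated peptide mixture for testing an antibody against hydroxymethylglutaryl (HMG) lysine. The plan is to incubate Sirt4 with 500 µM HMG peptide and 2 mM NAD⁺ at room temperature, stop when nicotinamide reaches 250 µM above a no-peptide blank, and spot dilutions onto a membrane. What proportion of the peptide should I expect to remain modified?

Running out of NAD⁺ is the obvious worry, but I will have used only about an eighth of it.

I am less comfortable about turning everything released into an amount of one product. If anything else feeds that total, and is missing from the blank, the product gets the credit. Polymer chemists meet this when grafting onto cellulose: loose crosslinked particles are trapped as the cellulose precipitates, and the infrared spectrum counts them as attached polymer.

My total is nicotinamide, which leaves NAD⁺ before the acyl group leaves lysine. Any cycle abandoned between those events adds signal without product. My supposed half-and-half mixture would hold extra HMG peptide, making the antibody look more sensitive than it is.

Sirt4 is known to do this. HMG peptide stimulates it to hydrolyse NAD⁺ without deacylation, which a blank lacking peptide cannot reproduce. Only about 40% of the nicotinamide represents product, although acetyl peptide gives about one for one. So I expect roughly 100 µM deacylated peptide, with 80% still modified.

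That figure rests on little evidence, so I won't label the tube with it. I will quench starting and final aliquots with an equal volume of 0.5% trifluoroacetic acid, quantify both peptide forms by HPLC against standards, and base the dilutions on those concentrations.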